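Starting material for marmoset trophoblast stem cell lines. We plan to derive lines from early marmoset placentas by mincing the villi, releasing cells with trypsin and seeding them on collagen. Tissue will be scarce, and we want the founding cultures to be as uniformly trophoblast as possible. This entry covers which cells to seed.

1. Digest eight times at 37 °C: 0.1% then 0.2% trypsin for 10 minutes each, unshaken, then six shaken 30-minute rounds at 0.2%. In day 52–55 rhesus, stopping early sacrifices the more uniform cultures without reducing stroma.
2. Percoll-purify and plate rounds 1–3 and 4–8 separately, because marmoset may differ.
3. Co-stain cytokeratin 7 (CK7), vimentin and nuclei at 24 hours, since CK7 alone conceals double-positive cells.
4. If rounds 4–8 supply enough cells, about 90% or more CK7-positive and vimentin-negative, derive from them. Otherwise, test rounds individually and seed the best.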